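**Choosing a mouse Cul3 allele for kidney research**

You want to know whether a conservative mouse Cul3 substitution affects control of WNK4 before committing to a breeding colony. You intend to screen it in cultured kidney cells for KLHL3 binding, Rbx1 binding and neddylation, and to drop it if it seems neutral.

**Problem:** Those readouts miss the degradation defect of human CUL3 E358Q toward EWS–FLI1 in culture. Your allele and substrate require direct testing.

**Action:** Blot WNK4 after expressing empty vector or matched, nonsaturating doses of each cullin, without proteasome inhibitor. Adjust until wild type clearly lowers it. Also compare KLHL3–WNK4 binding using equal WNK4 input. Where carrier cells exist, check their response to ligase knockdown for corroboration.

**Decision:** Favour the abundance result, which reflects both capture and ubiquitin transfer. Keep the allele for study if it repeatedly lowers WNK4 less than wild type does.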